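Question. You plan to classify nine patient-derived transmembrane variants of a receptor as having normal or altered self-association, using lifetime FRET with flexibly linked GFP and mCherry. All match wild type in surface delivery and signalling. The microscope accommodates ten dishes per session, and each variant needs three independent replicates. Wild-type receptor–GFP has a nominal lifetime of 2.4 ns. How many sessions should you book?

Model answer. Patient variants often raise fears of retention inside the cell, but normal surface delivery disposes of that.

The count depends instead on whether one quoted value can be imposed on every sample. A calculation cannot correct a constant that it has been handed, so it distorts the unknown. In brain spectroscopy, a model that allows no macromolecule signal can fit cleanly while probably crediting that signal to the neurotransmitter GABA.

Here, imposing 2.4 ns would convert any baseline difference into apparent FRET gained or lost. A variant with a longer intrinsic lifetime would seem to associate poorly, and could be wrongly classified as defective. Three replicates would simply repeat the mistake.

Such differences do occur, for reasons unknown. A single substitution remote from the tag can alter the donor-only lifetime by the whole size of the FRET effect, with trafficking and signalling intact. Each variant therefore takes two dishes in the same session, donor alone and donor plus acceptor, with efficiency calculated from that pair. Wild type takes two more, and a non-interacting membrane control takes one. The seven places available for patient variants thus hold three, with one dish spare. One round of nine variants takes three sessions, so book nine sessions.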